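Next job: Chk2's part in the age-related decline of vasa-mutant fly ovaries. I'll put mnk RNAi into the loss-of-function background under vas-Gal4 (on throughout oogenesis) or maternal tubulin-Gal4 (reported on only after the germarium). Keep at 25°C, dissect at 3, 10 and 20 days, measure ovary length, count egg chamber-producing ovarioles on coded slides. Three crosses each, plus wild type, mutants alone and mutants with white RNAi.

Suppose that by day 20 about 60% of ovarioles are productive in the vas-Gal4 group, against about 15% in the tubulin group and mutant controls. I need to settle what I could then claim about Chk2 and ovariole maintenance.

With roughly 16 ovarioles per ovary, the result means about ten productive ovarioles against two or three. Egg chambers pass from germarium to mature egg in roughly three to five days, so production at day 20 reflects sustained germarial output, well beyond any initial stock.

Could unequal knockdown explain the contrast? Failure under vas-Gal4 fits poorly with a fourfold rescue absent from the white RNAi control. The tubulin driver would have to be largely ineffective, yet it is normally a strong germline driver at 25°C, using the same hairpin here. Its knockdown is unmeasured, but outright failure is unlikely.

Existing Chk2 might also take roughly a day or more to decay, leaving the youngest chambers incompletely depleted. That blurs the stage boundary. However, even instant depletion there would come too late for stem cells and cysts already lost upstream, so the negative result is what an early requirement predicts.

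The supported claim is that germline Chk2 contributes substantially to the age-related loss of productive ovarioles in vasa mutants, most likely acting in the germarium or earlier, since knockdown driven afterwards does not preserve them. This does not single out stem cells or exclude later Chk2 roles. Confirming mnk depletion in tubulin-driven chambers would strengthen the timing argument.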